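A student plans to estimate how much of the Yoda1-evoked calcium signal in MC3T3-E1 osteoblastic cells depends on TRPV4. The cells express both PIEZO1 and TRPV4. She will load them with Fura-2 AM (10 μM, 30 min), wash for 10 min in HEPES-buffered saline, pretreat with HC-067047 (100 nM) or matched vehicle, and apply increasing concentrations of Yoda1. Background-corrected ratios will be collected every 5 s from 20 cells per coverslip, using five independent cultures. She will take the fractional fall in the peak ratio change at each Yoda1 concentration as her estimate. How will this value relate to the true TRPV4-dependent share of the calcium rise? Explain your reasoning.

Yoda1 activates PIEZO1, and TRPV4 can open downstream and add to the calcium rise. HC-067047 inhibits mouse TRPV4 with an IC50 of roughly 20 nM, so 100 nM should remove most of that contribution, roughly 80 to 90%. If the antagonist also inhibited PIEZO1 or its activation by Yoda1, the estimate would be inflated. However, that would require nanomolar potency at a structurally unrelated channel, which is unlikely for a compound whose recognized off-target effects need higher concentrations.

The Fura-2 ratio largely cancels differences in dye loading and tracks moderate calcium rises approximately linearly, although it flattens for large ones. Matched vehicle accounts for solvent effects, and the five cultures provide the independent replicates.

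The fractional fall should therefore be a reasonable estimate of the TRPV4-dependent share of the peak at each Yoda1 concentration. It will tend to run slightly low because block is incomplete, and more so if the largest responses approach dye saturation. A true share of 50%, for example, would read as roughly 40 to 45%.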